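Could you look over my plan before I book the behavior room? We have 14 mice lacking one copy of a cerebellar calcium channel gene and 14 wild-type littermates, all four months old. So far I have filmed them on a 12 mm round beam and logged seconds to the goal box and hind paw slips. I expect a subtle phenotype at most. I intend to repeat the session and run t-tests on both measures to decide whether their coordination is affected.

Neither of your measures records how the mice cross. Mildly impaired animals can sometimes crawl as quickly as littermates walk. Blind to genotype, label every trial as walk (belly clear, paws on top), crawl (belly dragging or sides clasped) or fail (fall, jump or rescue). Add 10, 8 and 6 mm beams, since differences may emerge only at intermediate sizes or the narrowest. At each, compare walks divided by all attempts per mouse, then times and slips. Findings vary between labs, so check whether your crawls and walks take similar times on the same beam.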